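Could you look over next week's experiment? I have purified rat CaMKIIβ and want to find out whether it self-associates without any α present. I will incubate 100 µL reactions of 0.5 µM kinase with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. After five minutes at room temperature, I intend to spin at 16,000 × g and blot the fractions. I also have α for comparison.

Change the collection spin to 100,000 × g for 30 min at 4 °C. Your planned force suits α but misses much of the clustered β, which probably forms smaller or less dense assemblies. You would risk a false negative.

Before setting up, centrifuge the stock at 100,000 × g for 45 min at 4 °C and use the supernatant. Gentler clearing could leave aggregates that would end up in your assay pellet.

Keep your induction recipe, and add 100 µL controls at pH 7.4 containing EGTA but no calcium, calmodulin or ADP. These tell you how much unclustered kinase sediments. From the pellet (P) and supernatant (S) bands, calculate P/(P + S), then report both conditions and the induced-to-control ratio. Should most of the control pellet, recheck the stock and try less time.

Run α in separate tubes, and duplicate the whole set at 16,000 × g. Expect α to respond at either force, and β to show a smaller response that becomes clear at the higher one.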